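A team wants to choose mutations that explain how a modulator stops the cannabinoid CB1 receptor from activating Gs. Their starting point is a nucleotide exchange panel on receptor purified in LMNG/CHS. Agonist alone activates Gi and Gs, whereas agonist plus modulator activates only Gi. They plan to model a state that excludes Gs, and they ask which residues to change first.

The choice of residues assumes that the ligands cause the exclusion, so begin with what was measured. Let D be Gs activity with both ligands minus ligand-free activity, in detergent. Let L be the same difference in lipid. Then D = L + E, where E is the effect of the environment on that particular response.

Finding D near zero could mean that L is near zero, or that E cancels it. Replication only makes D more precise. The surviving responses do not determine E either, because detergent can suppress one combination of ligands and partner while sparing others, even with CHS.

L must therefore be measured before any mutants are ordered. Put the same preparation into 12% bicelles of 2.8:1 DMPC:CHAPSO. Assay Gi and Gs with vehicle, agonist, modulator and both, comparing each with vehicle in bicelles.

If L is clearly positive, the planned mutations might only map sensitivity to detergent. If the loss holds in lipid and in cells given both ligands, modeling and mutagenesis are justified. Too few receptors have been examined to assume either answer.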